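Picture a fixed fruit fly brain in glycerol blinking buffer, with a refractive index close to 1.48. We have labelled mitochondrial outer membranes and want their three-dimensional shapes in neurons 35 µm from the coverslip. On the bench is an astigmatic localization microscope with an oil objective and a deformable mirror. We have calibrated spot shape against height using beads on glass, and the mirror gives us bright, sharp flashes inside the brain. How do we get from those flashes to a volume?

Remember that height is read from the difference between a spot's two widths. At this depth, even a small index mismatch leaves higher-order spherical aberration after correction, and that shrinks the difference. Keep the coverslip setting and your mitochondria come out flattened. Recalibrate and they remain noisy, because height error is width-difference uncertainty divided by the calibration slope.

So we apply more astigmatism the deeper we go, and simulation tells us how much. Give the pupil a path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], with depth d, sample index ns, oil index ni and normalized radius ρ, keeping NAρ below ns. Refocus, and take away only what the mirror corrects. Now raise the astigmatism until the fitted spots reproduce the bead curve. Repeat for each depth.

At the microscope, correct the aberrations, add that amount and collect overlapping planes. Verify z with stage steps scaled for focal shift, then correct drift and focal shift and merge. Beyond roughly 50 µm, background may defeat you, and extra astigmatism cannot remove it.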